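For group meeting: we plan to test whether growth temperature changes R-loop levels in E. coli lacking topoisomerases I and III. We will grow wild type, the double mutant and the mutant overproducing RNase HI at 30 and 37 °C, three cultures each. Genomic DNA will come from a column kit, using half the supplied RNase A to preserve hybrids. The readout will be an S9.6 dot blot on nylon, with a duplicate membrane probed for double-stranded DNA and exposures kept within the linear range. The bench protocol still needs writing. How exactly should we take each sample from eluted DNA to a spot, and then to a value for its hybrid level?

A simple dot blot treats S9.6 signal as hybrid. When is that fair? It is fair when little other RNA is present, because S9.6 also binds double-stranded RNA. Is that true here? I doubt it. E. coli is rich in structured RNA, columns can retain it, and you have halved the RNase A. The leftover amount could vary with both temperature and genotype.

Would the existing controls expose this? The DNA membrane cannot see RNA. Linear exposures would just measure the contaminant accurately. RNase HI overproduction helps, but it also changes the mutant's growth and possibly its RNA content. Could I simply add more RNase A? In low salt it attacks hybrids too. Could hybrids be lost during extraction? Some may be, but identical gentle handling should limit the bias.

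So I see RNA background as the main risk, though I cannot predict its size. I would remove it selectively and count only the signal that RNase H abolishes.

Measure each eluate with a fluorescent assay for double-stranded DNA. Digest about 1 µg with RNase T1 and RNase III for 30 to 60 minutes at 37 °C. Use magnesium buffer, since manganese relaxes RNase III specificity. Split the digest equally. Give one half about 5 units of RNase H and the other buffer alone, for an hour at 37 °C. Clean up both identically and requantify.

Do not heat or alkali-denature the samples. Spot 200, 100 and 50 ng of each half on duplicate positively charged nylon membranes, with both temperatures represented on each. Dry, UV crosslink, block and probe one with S9.6 and the other for DNA.

Subtract local background and divide each S9.6 spot by its matching DNA spot. Then subtract the RNase H ratio from the mock ratio. That difference, averaged over the linear dilutions, is the hybrid value for one culture.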